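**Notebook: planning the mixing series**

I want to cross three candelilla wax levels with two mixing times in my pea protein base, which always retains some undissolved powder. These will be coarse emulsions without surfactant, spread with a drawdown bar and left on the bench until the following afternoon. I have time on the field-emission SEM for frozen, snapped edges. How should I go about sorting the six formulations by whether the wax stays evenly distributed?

I can't sort them on snapped edges alone. This kind of film can look unlayered by fracture SEM while stained sections show three layers by differential interference contrast (DIC). A sharper fracture image without layers would still leave dispersion open, and I might wrongly pass all six.

So the important change comes before mixing: I must put Sudan Red III in the wax. I also need a lipid-free drawdown as my control. I'll mark the air sides, cut everything alike and use DIC at 200×.

Then I'll judge color in bright field on evenly thick sections. Some wax probably goes upward, but a bottom band could be either wax-rich or settled protein holding some wax. If a band is no redder than the core, especially with a match in the control, I'll suspect protein or an edge effect.

I'll use the SEM session for supporting texture too, comparing several areas against the control for porous patches on top at 1000× and irregular particles underneath at 2500×.

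Formulations with even stain and no coated face will pass. Any redder band gets recorded as probable enrichment at that face.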